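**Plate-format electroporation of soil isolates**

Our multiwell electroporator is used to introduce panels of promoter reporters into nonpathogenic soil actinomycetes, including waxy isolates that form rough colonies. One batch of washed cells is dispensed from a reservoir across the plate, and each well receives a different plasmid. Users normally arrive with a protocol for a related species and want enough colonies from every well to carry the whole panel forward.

1. Wash clump-prone isolates at room temperature, three times in deionized water and once in 10% glycerol, without icing the culture first. A relative's ice-cold procedure can cause heavy clumping, which probably hinders DNA access and even pulsing in wells just as in cuvettes.
2. Examine each resuspension. Persistent flecks warn of poor yields, and they settle in the reservoir, so wells receive unequal loads.
3. Ice only the finished suspension and dispense it immediately, because frozen storage has not been validated.
4. For a new isolate, include cold-washed cells from the same culture, matched for density, final chilling and plasmid. The evidence comes from cuvette work on one strain, so repeat this check with fresh cultures before tuning the pulse.
5. Use settings appropriate to the plate's electrode gap, and score wells as colonies ÷ (µg DNA × fraction plated), so that different platings are comparable.
6. Include no-DNA wells and verify colonies by PCR to exclude background resistance.
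7. Leave isolates on cold washes if they stay dispersed and transform well, since they need no remedy.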